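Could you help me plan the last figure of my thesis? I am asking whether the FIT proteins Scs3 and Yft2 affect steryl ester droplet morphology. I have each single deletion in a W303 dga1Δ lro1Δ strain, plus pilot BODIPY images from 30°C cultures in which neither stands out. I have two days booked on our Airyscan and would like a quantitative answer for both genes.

What catches my eye is the pairing of dga1Δ lro1Δ with 30°C. At that temperature, cells limited to steryl esters carry few, small droplets, and some carry none. Even seipin deletion barely stands out, so your pilot could have missed a real defect.

1. **Move growth to 37°C for 24 hours.** This is the decisive change, because it increases steryl ester and droplet number enough to expose the seipin phenotype. Seed overnight precultures at OD600 0.1 into inositol-free synthetic medium with 2% glucose, at 200 rpm. Keep a parallel 30°C set.

2. Run at least three biological replicates of the parent, both mutants, and a matched sei1Δ or ldb16Δ control.

3. Verify viability and arrival at stationary phase before your booking. Heat sensitivity would confound the result, and scs3Δ can need inositol. If you must supplement, treat all strains alike and recheck the controls.

4. Label with 1 µg/mL BODIPY 493/503 and acquire whole-cell stacks. Threshold maximum projections, apply a watershed, and retain objects of circularity 0.8–1.0. Record each fitted ellipse's major axis, and examine discarded objects for clusters.

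5. Collect around 1,500 diameters per genotype, and score droplet number in at least 100 cells, empty ones too.

6. Plot sizes in 0.05 µm bins and rank Gaussian against log-normal fits by Akaike's information criterion. Seipin mutants lose the parent's roughly Gaussian shape, although their tiny and giant droplets may leave the mean unchanged.

7. Accept a negative only if the parent has more droplets at 37°C and the positive control is clearly disturbed. The gain in sensitivity is uncertain outside the seipin complex.

8. Confirm hits without heat, which also changes other lipids. Use a strain lacking all four neutral lipid acyltransferases and carrying galactose-inducible ARE1. Grow it in raffinose, add 2% galactose, and follow droplet appearance. Most control cells should have droplets within an hour. Look for a lag in the mutant and abnormal droplets at 24 hours.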